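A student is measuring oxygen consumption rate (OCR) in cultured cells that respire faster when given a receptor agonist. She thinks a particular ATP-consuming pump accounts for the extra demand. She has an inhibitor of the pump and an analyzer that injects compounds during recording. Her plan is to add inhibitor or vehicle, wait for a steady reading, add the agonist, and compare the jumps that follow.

**1. Would a smaller jump show that the response needs the pump?**

No. An inhibitor can raise resting respiration, as the SERCA inhibitor thapsigargin can in adipocytes. Imagine that both groups start at 50 and peak at 150, but the inhibitor first lifts its wells to 90. Their jump looks 40% smaller, although stimulated respiration is identical. Subtracting inhibitor-only wells repeats the mistake by assuming that the two effects add together.

**2. What should she record and calculate?**

She needs OCR before any treatment (B), after inhibitor or vehicle (D), and at the agonist peak (P). She should plot the full traces and compare D − B, P − D and P − B between groups. From group means, she then calculates:

Sensitive fraction = 1 − (P − B)inhibitor / (P − B)vehicle.

**3. Which outcome would support her idea?**

P − B must fall, with toxicity excluded. If only P − D falls, dependence has not been shown. Because compensation or a respiratory ceiling could conceal a contribution, she should also test spare capacity with FCCP in parallel wells and knock down the pump.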